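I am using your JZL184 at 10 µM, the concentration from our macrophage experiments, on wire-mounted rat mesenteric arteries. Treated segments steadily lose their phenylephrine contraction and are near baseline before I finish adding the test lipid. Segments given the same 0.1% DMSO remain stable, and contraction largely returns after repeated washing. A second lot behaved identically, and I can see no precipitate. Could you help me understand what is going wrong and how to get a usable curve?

The likeliest cause is too much JZL184, which can relax these arteries by itself above roughly 300 nM. It inhibits MAGL essentially irreversibly, so an effect that washes out is probably unrelated to that enzyme. Your controls make the solvent or a faulty lot unlikely.

Drop to 300 nM for 40 minutes before adding your lipid, since covalent inhibition builds with time. The exact threshold for relaxation is uncertain, so first confirm that a treated segment holds tone for the length of a curve without lipid. If it fades, go lower, or wash three or four times over 20 minutes after incubation, then contract with phenylephrine. Treat vehicle segments identically. JZL184 is less potent against rat MAGL than mouse or human, so confirm inhibition with an activity assay before trusting a negative result, and extend incubation to 60 minutes before raising the concentration.

A less likely explanation is that accumulating endogenous 2-AG relaxes the vessel and is removed by washing. To distinguish these, try another MAGL inhibitor, such as KML29 or MJN110, at 0.3 to 1 µM. Stable tone points to JZL184 itself and gives you a replacement, whereas the same fade suggests 2-AG. Testing 10 µM JZL184 against 60 mM KCl also helps, since losing that contraction suggests interference with calcium entry or the contractile machinery.

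If tone still fades, switch to U46619, starting around 10 nM and titrating to matched tension in both groups, and correct against a parallel time control. Keep the inhibitor low even then, because restoring tension can hide a relaxant effect that still mimics potentiation of your lipid.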